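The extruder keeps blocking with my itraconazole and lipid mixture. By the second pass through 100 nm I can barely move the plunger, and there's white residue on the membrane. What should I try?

The residue is most likely crystalline itraconazole, because bilayers hold very little of it. Drop to about 1 to 2 mol% drug and work upwards only once that extrudes cleanly. Dissolve drug and lipid completely in chloroform or dichloromethane, evaporate quickly and dry thoroughly. White specks in the film suggest that the drug has already separated.

The next possibility is lipid that is too cold. With saturated lipids, keep the buffer, block and syringes about 10 °C above the transition temperature, so around 55 °C for DPPC or 65 °C for DSPC or HSPC. Otherwise, the suspension may be too coarse or concentrated. Dilute to 5 to 10 mg/mL lipid and step through 400 and 200 nm before 100 nm.

To tell these apart, run a drug-free batch identically. If it passes easily, the drug is responsible, and angular crystals under a polarising microscope confirm it. If it also blocks, fix the temperature and size steps.

If crystals persist with a saturated lipid such as DSPC, try unsaturated DOPC, whose looser packing may hold more. The gain depends on the drug, so compare drug per lipid after extrusion.

Don't force the plunger, as you can tear the membrane or crack a syringe. To rescue this batch, spin gently to remove crystals, use a fresh membrane and assay the drug afterwards, since much may be lost. If the achievable loading is too low for your dose, switch to hydroxypropyl-β-cyclodextrin or a stabilised nanosuspension.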